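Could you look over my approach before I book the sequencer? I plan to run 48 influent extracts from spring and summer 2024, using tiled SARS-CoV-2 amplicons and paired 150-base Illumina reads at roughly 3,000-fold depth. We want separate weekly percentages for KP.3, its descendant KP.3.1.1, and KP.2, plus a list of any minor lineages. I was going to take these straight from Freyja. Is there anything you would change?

Freyja is the usual choice, but fitting one root barcode per lineage misallocates abundance among relatives this close, even at 3,000-fold depth. It could show only KP.3.1.1 in a week when KP.3 is also common, and it reports minor lineages that aren't there.

My bet on the misallocation is that the circulating genomes have moved away from their roots and share some of a neighbor's mutations. For the false minor calls, I'd suspect either overfitting or that same mismatch.

Use WEPP, which fits individual haplotypes from a mutation-annotated tree. With short reads, expect roughly a fifth of Freyja's abundance error.

Take the most care over the tree. It must be complete, labeled by lineage and cover spring and summer 2024, because both tools miss any lineage it lacks. Just swapping barcodes for haplotypes doesn't guarantee the improvement.

As a first try, I'd leave the settings at their defaults:

1. Mask bases under Phred 20 and, since these are Illumina reads, alleles under 0.5%.
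2. Place the reads on the tree by parsimony, and greedily pick up to 300 haplotypes.
3. Widen the pool to around 5,000 candidates by adding no more than 50 neighbors for each pick.
4. Fit proportions so that the absolute gaps between observed and predicted allele frequencies, weighted by depth, have the smallest total.
5. Starting with the rarest, fold each haplotype under 0.5% into its nearest candidate, and fit again.
6. Bring in up to 500 neighbors within two mutations of each survivor. Keep fitting, folding and expanding until the set settles or you reach ten rounds.

Only then should you add up haplotypes by lineage. Book the run as designed, and take both your weekly percentages and your minor lineage list from those WEPP sums.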